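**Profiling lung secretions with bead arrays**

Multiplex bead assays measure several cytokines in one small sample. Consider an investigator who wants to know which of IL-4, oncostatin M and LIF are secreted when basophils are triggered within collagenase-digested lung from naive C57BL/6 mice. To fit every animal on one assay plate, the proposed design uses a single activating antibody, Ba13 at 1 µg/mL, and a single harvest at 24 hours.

A quick reading of this panel could list all three cytokines as uninducible, although the cells can release every one. At 1 µg/mL, Ba13 leaves their secretion at control levels in such digests, and changing the detector cannot recover protein that was never released. The same concentration of MAR-1, directed against FcεRIα, induces all three without priming or enrichment.

The late harvest creates a second false negative. After MAR-1, LIF is elevated at 3 hours but no longer at 24, when IL-4 and oncostatin M must also be read against a higher background.

Experience with these antibodies is not uniform across laboratories, so reserve a few setup wells for a local comparison. Treat portions of one digest with each antibody at 1 µg/mL, a higher dose of Ba13, and the corresponding isotypes, then read the panel at 3 hours. Ba13 is acceptable at a dose that works. Failure of both antibodies calls for examining basophil numbers, viability and assay performance.

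Build the main plate around MAR-1 at 1 µg/mL, isotype controls and a 3-hour harvest.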